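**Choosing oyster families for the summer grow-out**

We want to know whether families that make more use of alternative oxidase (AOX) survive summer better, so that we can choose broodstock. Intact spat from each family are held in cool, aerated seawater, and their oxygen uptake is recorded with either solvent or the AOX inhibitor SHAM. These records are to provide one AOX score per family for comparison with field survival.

1. Do not score families by solvent minus SHAM. SHAM or cyanide alone can double unstressed animals' uptake, and stress can erase or reverse this, scrambling rankings.
2. Run solvent, SHAM, potassium cyanide (KCN) and both inhibitors for every family. Laboratories report mixed results, so check the single treatments for stimulation.
3. Score rate(KCN) − rate(KCN + SHAM), because this tests SHAM with the cytochrome pathway already blocked.
4. Label the score apparent AOX capacity in the survival analysis, because it depends on SHAM's specificity and does not measure everyday use.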